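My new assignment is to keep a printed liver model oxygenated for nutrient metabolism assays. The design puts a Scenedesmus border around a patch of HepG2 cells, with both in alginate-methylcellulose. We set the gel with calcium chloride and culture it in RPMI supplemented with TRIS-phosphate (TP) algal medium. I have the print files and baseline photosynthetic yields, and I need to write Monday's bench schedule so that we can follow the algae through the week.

I should schedule five minutes of complete immersion in ammonium-free TP immediately after crosslinking, ahead of any RPMI. Simply exchanging the bath for culture medium could leave me with green borders that die days later, and a fast wash is unlikely to save them.

That failure and its remedy are known for strontium-set Scenedesmus, so with calcium this remains a precaution to test. I will run immersed and directly transferred prints alongside algae left in TP, comparing yields after one, four and seven days. I will also check that the liver cells tolerate the immersion.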